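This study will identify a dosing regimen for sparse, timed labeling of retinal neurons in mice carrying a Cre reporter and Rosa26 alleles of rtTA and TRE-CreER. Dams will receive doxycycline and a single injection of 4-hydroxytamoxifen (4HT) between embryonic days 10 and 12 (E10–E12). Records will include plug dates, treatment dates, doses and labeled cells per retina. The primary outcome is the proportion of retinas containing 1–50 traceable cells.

Doxycycline will begin at E2–E4, and the 4HT dose response will be estimated only among litters sharing that schedule. Litters started after about E5 will be reported separately, because an idle Tet promoter can lose inducibility, probably epigenetically, producing blanks regardless of 4HT dose. Pooling them would misrepresent missing CreER as underdosing. Whenever a group is blank, its doxycycline start will be reviewed before any dose increase. Since the window is only coarsely established, doxycycline-only litters will measure background, and litters given doxycycline from conception plus 4HT will verify inducibility.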